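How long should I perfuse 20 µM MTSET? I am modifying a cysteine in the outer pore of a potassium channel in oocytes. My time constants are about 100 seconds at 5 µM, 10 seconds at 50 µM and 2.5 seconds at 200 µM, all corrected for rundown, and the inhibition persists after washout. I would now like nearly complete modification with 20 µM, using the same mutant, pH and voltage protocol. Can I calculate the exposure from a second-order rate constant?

Yes. Use τ = 1/(kC), and perfuse for about two minutes.

That calculation fails when modification approaches a maximum rate, as it can with millimolar reagent, possibly because a slow conformational change must first expose the cysteine. The time constant then follows τ ≈ τmin × (1 + K/C), with K the concentration giving half the maximal rate, and tenfold dilution might merely double it. The warning sign is an appreciable positive intercept when τ is plotted against 1/C.

Your numbers already settle this. Concentration multiplied by time constant is 500 µM·s throughout a fortyfold range, so the line passes through the origin. Your intended concentration lies inside that range, and the other conditions are unchanged.

The rate constant is therefore k = 1/(10 s × 50 × 10⁻⁶ M) = 2,000 M⁻¹ s⁻¹. At 20 µM, τ is 25 seconds. Four to five time constants, or 100 to 125 seconds, will take the reaction to about 98 to 99 percent completion. Make the solution fresh and read the inhibition after washout as before.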